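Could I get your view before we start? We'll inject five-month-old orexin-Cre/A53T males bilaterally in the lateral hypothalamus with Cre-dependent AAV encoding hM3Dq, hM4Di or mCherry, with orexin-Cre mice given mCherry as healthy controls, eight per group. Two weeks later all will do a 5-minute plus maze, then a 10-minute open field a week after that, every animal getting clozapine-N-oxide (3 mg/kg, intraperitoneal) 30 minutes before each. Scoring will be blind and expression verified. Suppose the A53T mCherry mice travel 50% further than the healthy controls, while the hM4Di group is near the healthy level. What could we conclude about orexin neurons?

The informative comparison is between A53T mice given hM4Di and those given mCherry, which share genotype, surgery, test history and drug. Clozapine formed from clozapine-N-oxide can affect locomotion, but both groups receive the same exposure, so its direct effect should cancel. To explain the result, it would have to cut distance by a third in only one of two otherwise matched groups, which is implausible.

Cancellation is less exact against healthy controls, because A53T mice might respond differently to clozapine. However, the small amount formed at this dose is unlikely to create a 50% excess, and it would not explain the hM4Di effect.

Inhibiting orexin neurons might also reduce arousal and movement in any mouse. With no healthy hM4Di group, this remains open, although it concerns the specificity of the effect and leaves the neurons' involvement intact.

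The supported conclusion is that A53T mice are hyperactive under these conditions, and that acute inhibition of orexin neurons brings their locomotion back to about the healthy level. Orexin neuron activity therefore helps sustain the elevated locomotion. This does not by itself show that those neurons are overactive or are where the disease originates.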